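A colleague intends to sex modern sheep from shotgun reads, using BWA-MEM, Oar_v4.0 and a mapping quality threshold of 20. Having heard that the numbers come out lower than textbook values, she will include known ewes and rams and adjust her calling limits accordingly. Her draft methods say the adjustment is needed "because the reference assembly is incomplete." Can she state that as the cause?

No, she can offer it only as a candidate, since the quality filter might instead remove a larger share of reads from the repeat-rich X, even on a finished assembly. She can say outright that X-to-autosome coverage in this pipeline clusters near 0.75 in females and just above 0.4 in males, leaving typical ewes below the human 0.80 limit. Her plan is sound. She should replace "because" with a description of the shift, try 95% confidence bounds above 0.65 for XX and below 0.50 for XY, and retain them if her controls agree.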